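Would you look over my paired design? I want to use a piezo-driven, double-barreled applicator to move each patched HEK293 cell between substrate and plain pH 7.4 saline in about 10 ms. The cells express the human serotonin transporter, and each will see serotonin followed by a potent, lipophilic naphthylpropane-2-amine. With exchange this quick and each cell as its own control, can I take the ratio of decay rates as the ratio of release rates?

Put saturating blocker, such as 100 µM cocaine, in the wash barrel for both substrates. Neither speed nor pairing excludes rebinding, which mimics slow release in saline. Your amine can also give weak currents and a bell-shaped curve at pH 7.4. A pH 5.5 bath restores saturation but leaves rebinding, and there, after a low, nearly saturating dose, blocker can bring your ratio to one. Experience differs across labs, so test saline against blocker at both pH values before choosing acid. If blocker removes the tail, discard the saline ratio.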